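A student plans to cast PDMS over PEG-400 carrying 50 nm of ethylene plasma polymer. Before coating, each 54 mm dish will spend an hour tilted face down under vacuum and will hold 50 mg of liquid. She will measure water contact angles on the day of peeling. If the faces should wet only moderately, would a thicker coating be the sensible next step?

The contact angle reflects the skin that the silicone picks up, which depends on both the liquid underneath and the coating applied.

Take the liquid first. When PEG-400 is drained only briefly and remains deeper than about 50 μm, the skin is incomplete and the casting stays water-repellent. Her depth follows from mass divided by area and density:

0.050 g ÷ (22.9 cm² × 1.123 g/cm³) ≈ 0.0019 cm, or 19 μm.

That is comfortably below the 30 μm target, and it comes after a full hour under vacuum, so poor draining is excluded. Wetting also fades over months, but her faces will be fresh.

This leaves the coating. Even on properly drained PEG, a 50 nm ethylene film gives only moderate wetting, whereas about 200 nm gives angles of roughly 20° or less. Her instinct is right.

She should keep her dish preparation and deposit 200 nm. Run argon at 50 W for 10 minutes, then ethylene at 16 sccm and 30 W for 1 minute at 0.2 mbar and 9 minutes at 0.1 mbar, and finish with 15 minutes of argon.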